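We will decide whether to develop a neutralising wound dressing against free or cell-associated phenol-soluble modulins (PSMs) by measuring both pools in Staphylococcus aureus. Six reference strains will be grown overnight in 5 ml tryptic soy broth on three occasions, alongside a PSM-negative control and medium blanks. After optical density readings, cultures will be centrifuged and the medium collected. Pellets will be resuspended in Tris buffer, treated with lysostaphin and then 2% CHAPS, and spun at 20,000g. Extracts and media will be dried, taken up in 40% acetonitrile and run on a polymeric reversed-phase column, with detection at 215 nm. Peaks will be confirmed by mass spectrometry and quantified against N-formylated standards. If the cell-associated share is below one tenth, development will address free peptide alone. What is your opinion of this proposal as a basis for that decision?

Your decision rests on a ratio, so losses are harmless only if they affect both pools equally. Detection itself looks sound. Mass spectrometry, medium blanks and the negative strain should expose interference from broth, lysostaphin or CHAPS, and formylation changes absorbance at 215 nm only slightly. Medium trapped in the pellet would add roughly one percent of the free pool, which matters only near your cutoff.

Recovery is less reassuring. Free peptide is already in the collected liquid, whereas cell-associated peptide must be released and remain soluble through a 20,000g spin. PSMs bind membranes, and several form amyloid-like fibrils that resist detergents. Lysostaphin opens the wall, but CHAPS is mild and may leave much of this material in the discarded debris. Drying and redissolving could add unequal losses, because precipitating cell protein may carry PSMs down with it. Pure standards reveal neither problem, and even a soluble spike could be recovered well while native aggregates stay behind.

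These losses would favour the conclusion that free peptide is all that matters. As an illustration, a true cell-associated share of 25%, recovered at one quarter of the efficiency of the free pool, would read as about 8%. That error could repeat convincingly across all six strains.

There is also the gap between broth and a wound. Surface growth can retain PSMs in biofilm, while serum lipoproteins bind them and dampen the signalling that drives their production. An accurate broth figure could therefore still fall on the wrong side of one tenth.

I am fairly confident that the proposal risks understating the bound pool, although I cannot say by how much, and I would make two changes. First, establish recovery by extracting the final pellet and both redissolution residues with concentrated formic acid until no more PSM appears, adding each amount to its original pool. Second, include biofilms grown in simulated wound fluid, and pursue free peptide alone only if the corrected share stays below one tenth there too.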